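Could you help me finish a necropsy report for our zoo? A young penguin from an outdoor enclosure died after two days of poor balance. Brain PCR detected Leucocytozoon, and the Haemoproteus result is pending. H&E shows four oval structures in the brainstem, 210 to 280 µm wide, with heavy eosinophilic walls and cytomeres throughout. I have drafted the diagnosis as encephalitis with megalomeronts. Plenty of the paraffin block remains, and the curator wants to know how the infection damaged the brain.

Hold that diagnosis until you know what the walls are. Small meronts crowded into a vessel can imitate a megalomeront, and your draft would then miss vascular obstruction.

1. Cut neighboring 2 µm sections for H&E, alpha-smooth muscle actin and separate probes for each genus. Search deeper levels for a central body, the hugely enlarged host nucleus. Haemoproteus megalomeronts lack one, so establish the genus first.

2. Look for actin labeling in or just around each wall, using normal vessels on the slide as controls.

3. Seek a flat to cuboidal lining, erythrocytes inside an unbroken wall, and branches joining capillaries. Require several features, because capsules can contain actin and ruptured megalomeronts can admit blood.

4. If staining and anatomy both indicate a vessel, report an intravascular meront cluster and describe any occlusion, gliosis or inflammation. One enlarged cell with a central body justifies "megalomeront." Otherwise, leave the stage undetermined.

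The evidence for these clusters is sparse and comes from owls, so check that the features persist across levels in your penguin.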